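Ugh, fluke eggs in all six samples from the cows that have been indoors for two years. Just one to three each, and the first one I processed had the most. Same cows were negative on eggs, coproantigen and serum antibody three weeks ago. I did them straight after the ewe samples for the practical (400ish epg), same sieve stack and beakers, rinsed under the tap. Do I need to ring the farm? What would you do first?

There's no need to ring with a diagnosis, because this is almost certainly carryover from the ewes. Fluke eggs lodge in mesh and cling to beakers despite a tap rinse, and having the most in your first sample fits that. Flukes can outlast two years indoors, but three negative tests with no grazing since make real infection very unlikely. Mark the run invalid, and don't let anyone dose on it.

First, rerun the leftover cow faeces with new beakers and a sieve stack that hasn't seen the ewes, or use plain sedimentation with a new tea strainer and disposable cups. Before cleaning the suspect kit, put plain water through it and read the sediment. Eggs there confirm carryover, though a clean blank doesn't exclude it, as six samples may have flushed it out.

If the repeats are negative, report them as negative. You only need to call for fresh samples if you have none left, a shared spatula went into the pots, or eggs turn up again. In that last case, add a coproantigen test.

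In future, keep a separate stack for teaching, process likely negatives first, and backflush and scrub with hot detergent between samples. Don't rely on disinfectant, since a dead egg still gets counted.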